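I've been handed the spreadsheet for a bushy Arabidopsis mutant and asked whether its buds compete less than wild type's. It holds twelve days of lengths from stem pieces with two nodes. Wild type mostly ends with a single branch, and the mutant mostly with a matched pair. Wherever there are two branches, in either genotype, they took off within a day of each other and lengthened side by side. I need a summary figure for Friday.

Matched pairs would mislead me if one branch had dominated, stopped, and been caught by the other. These pairs started together and grew together, so there is no handover to hide competition, and final lengths will do.

I'll take the explants with a bud that passed about 2.5 mm per day, note their percentage, and calculate longer length over summed length on day twelve. The figure will show that relative growth index by genotype. If the mutant sits closer to 0.5, I'll call its competition weaker.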